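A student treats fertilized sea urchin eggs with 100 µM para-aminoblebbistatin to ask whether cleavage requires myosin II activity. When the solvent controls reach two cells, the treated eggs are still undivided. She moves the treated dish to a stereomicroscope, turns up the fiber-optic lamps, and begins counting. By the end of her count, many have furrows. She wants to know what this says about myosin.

**Question 1. Can she conclude that these furrows formed without myosin II activity?**

She cannot, because counting may have ended the inhibition. Despite the compound's reputation for photostability, intense white illumination for 5–7 minutes can allow furrowing and even complete division with no washout. Recovery is prompt, probably because ring components are already waiting at the equator.

**Question 2. How should she repeat the measurement?**

She should apply 100 µM drug about an hour before cleavage and leave the dish in darkness, using separate solvent controls as her clock. At each time point, she should fix an unexposed sample in dim light and count it later. Any live check should be a brief, dim look at an aliquot that she then throws away.

**Question 3. How can she test whether the lamps were responsible?**

She should split an arrested culture, illuminate half at full power for 5–7 minutes, and keep half dark, scoring furrows and finished divisions separately. Temperatures must match, since drug inactivation is only inferred and heating may contribute. The evidence is qualitative and limited to one species.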